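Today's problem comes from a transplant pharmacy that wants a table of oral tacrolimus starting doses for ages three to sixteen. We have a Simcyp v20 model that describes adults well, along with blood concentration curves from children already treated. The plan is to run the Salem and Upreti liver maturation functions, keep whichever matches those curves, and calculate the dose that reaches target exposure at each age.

Before calculating any doses, look at the gut. By default, Salem brings maturing intestinal CYP3A4, while Upreti brings no intestinal ontogeny, so your switch changes two organs. Default Upreti can roughly double predicted tacrolimus AUC relative to observation, which would halve your doses. Enter the gut curve yourself, running each liver function with maturing, flat and Upreti intestines. Choose low error without an age trend. Upreti in both organs may remove most of the excess, but evidence is thin and laboratories disagree, so check it against your patients, troughs included.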